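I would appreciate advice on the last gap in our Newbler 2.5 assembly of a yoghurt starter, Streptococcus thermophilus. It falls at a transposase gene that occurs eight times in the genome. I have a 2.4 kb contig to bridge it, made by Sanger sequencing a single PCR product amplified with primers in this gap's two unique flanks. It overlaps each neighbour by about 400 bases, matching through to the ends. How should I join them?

Most people would merge the three sequences at their end-to-end overlaps, and that is right here. Tips need trimming when a bridge was assembled from reads of several repeat copies and carries one copy's flank to another location. Yours comes from a single product of this very locus, so its ends belong where you are putting them. Confirm the orientation and merge, counting each overlap once. Then check the distance between the primers against the product size, and remap your reads across both junctions.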